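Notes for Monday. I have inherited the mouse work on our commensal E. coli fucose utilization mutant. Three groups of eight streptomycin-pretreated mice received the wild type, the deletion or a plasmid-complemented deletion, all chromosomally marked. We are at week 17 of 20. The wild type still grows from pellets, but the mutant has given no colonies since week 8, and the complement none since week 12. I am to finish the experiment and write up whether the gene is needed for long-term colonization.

What do these plates actually tell me? They measure shedding, and I have been asked what lives in the gut. A strain can be missing from feces for two or three months and remain inside, sometimes at ten to a hundred times the fecal detection limit. Scoring these mice as cleared could exaggerate the defect and make a good complement look poor.

So above all I need gut contents from every mouse, and nobody must cull the negative cages early.

1. At week 20, I will collect a last pellet from each animal just before necropsy.
2. I will take contents separately from the proximal small intestine, ileum, cecum and colon, changing instruments between them. Pooling would hide a regional defect.
3. I will weigh, homogenize and dilute each sample, then plate it on our fecal selective agar.
4. CFU/g will be colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Entering one colony gives each sample's limit, which will be higher where contents are scant.
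5. For each segment, I will report loads and the fraction of positive mice, and compare strains by Kruskal–Wallis and Dunn's tests.
6. I will judge rescue separately for shedding duration, load and distribution. The complement could resemble the wild type internally despite its blank pellets, although a nonsignificant difference would not prove equivalence.

Then I will pair each mouse's last pellet with its segments. Where they disagree, I will confirm colony identity before writing "carriage without detectable shedding." If our agar selects for the plasmid, I also need plates selecting only for the chromosomal marker to check for plasmid loss. Four blank segments will mean undetected at those sites and limits.

I should not assume we will find anything. The evidence for hidden carriage is narrow and its cause is unsettled, so our own segments must decide.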